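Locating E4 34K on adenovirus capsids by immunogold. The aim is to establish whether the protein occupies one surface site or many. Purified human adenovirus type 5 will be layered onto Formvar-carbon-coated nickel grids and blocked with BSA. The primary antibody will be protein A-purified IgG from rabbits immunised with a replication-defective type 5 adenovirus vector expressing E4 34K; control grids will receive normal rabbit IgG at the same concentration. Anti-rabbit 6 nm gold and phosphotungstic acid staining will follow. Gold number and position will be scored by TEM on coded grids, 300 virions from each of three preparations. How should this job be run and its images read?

Consider what a virion encounters on the grid. It adsorbs, sits in BSA, and then spends the primary incubation bathed in IgG from a rabbit immunised with type 5 adenovirus particles. That rabbit saw the vector's hexon, penton base and fibre as well as the expressed E4 34K. Replication deficiency does not prevent a strong response to the injected capsid, and protein A collects IgG regardless of specificity.

The virion therefore offers 240 hexon trimers, plus twelve pentons with fibres, to antibodies raised against those very structures. Any exposed E4 34K would be a tiny minority of the available targets. Even a small anticapsid fraction would swamp its signal, and here that fraction is likely to be substantial. The bound IgG survives washing and recruits gold before staining and drying. Normal rabbit IgG lacks these antibodies, so the control will look reassuringly clean.

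Ordinary non-specific sticking is a smaller concern. After blocking, it should give occasional gold, which the matched IgG control estimates reasonably well. It matters only once the genuine signal is similarly sparse.

As planned, the images will most likely show gold at many positions across the capsids, falsely suggesting many E4 34K sites, and they cannot answer the question. The primary should be replaced with antibody raised against purified recombinant E4 34K or a peptide. Alternatively, it can be affinity-purified on that protein and depleted against capsids lacking it. Specificity should be confirmed by immunoblotting virion proteins and, crucially, by loss of gold on particles from an E4 34K deletion virus produced without complementation by that protein. Coded scoring can then proceed on intact virions. Consistently single labels or tight clusters above background would favour one site, while reproducible, widely separated labels would favour several, allowing roughly 15–25 nm for the antibody bridge and recognising that incomplete labelling undercounts sites.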